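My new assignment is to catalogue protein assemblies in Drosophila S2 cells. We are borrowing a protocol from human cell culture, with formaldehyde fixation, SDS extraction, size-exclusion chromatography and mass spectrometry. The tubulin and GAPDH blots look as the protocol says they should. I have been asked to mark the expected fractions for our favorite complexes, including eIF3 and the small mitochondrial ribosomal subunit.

I cannot assign fractions from assembled sizes yet, because those blots vouch only for the cytosol. Matrix complexes can come through heavy fixation with too few links to withstand SDS, so the mitoribosomal proteins may emerge late as monomers. That expectation comes from limited human evidence and needs checking in flies. I will follow a known complex from each compartment through both native and fixed separations, dividing apparent mass by monomer mass. Wherever a natively intact complex gives ratios near one in SDS, I will catalogue it from the native run.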